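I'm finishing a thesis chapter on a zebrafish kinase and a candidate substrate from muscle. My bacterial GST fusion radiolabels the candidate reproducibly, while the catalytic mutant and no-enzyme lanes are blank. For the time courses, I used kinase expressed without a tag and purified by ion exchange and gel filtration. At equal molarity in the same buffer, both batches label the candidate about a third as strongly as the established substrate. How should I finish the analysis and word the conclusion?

The usual course would be to quantify the bands and report direct phosphorylation in vitro, and you should go ahead with it.

That reading is unsafe when all the evidence comes from a GST fusion. A fusion preparation can accept an extra substrate even though its positive and catalytic controls look perfect, and the tag must then be cleaved or swapped. Your time courses, though, used enzyme that never carried a tag, and it labels the candidate under comparable conditions. You need no cleavage experiment or further construct.

1. Choose time points at which labelling of both substrates is still linear.
2. Subtract the no-enzyme background, using matched, unsaturated exposures.
3. Divide the candidate's labelling rate by that of the established substrate, and give the concentrations and variation between replicates.
4. Show the untagged enzyme in the main figure, together with your controls.

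Then write that the kinase directly phosphorylates the muscle protein in vitro at the relative rate you calculated. Leave its role in the fish as an open question.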